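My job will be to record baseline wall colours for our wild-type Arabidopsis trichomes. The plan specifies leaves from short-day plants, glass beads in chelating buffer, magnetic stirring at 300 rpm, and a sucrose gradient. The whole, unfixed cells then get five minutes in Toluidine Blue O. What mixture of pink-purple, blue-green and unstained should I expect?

Nothing in this sequence is meant to open the cells, yet the reagent has only minutes to get inside. When entry is the slow step, a readout says more about permeability than composition. I remember that lysozyme applied to whole bacteria probably leaves sheltered stretches of wall intact, which would explain why envelope complexes come out cleaner when digestion follows lysis.

For me, the sheltered material would be pectin, and the frustrated reagent would be the dye. I expect mostly clear or faint trichomes, giving a baseline that badly understates the pectin-positive fraction. The gradient reduces debris but won't speed staining.

The release method sets the timing. Vortexed trichomes mostly colour in five minutes, probably because they are damaged, while stirred ones are pink-purple after an hour. I'll therefore use 0.01% final dye for 60 minutes, in a closed tube kept dark at room temperature, with a vortexed sample as a dye control. I then expect mainly pink-purple, perhaps with no blue-green. If many remain pale, I'll stain longer before recording the baseline.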